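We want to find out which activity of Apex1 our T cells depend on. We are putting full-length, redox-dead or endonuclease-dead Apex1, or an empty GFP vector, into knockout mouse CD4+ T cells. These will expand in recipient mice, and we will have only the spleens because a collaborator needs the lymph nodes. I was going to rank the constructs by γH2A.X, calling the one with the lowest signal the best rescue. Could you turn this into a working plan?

Change the ranking rule first, because it could award first place to the empty vector. Vigorously dividing normal T cells are rich in γH2A.X, which marks signaling at forks and strand breaks. Cells without Apex1 tend to be dimmer even as they fill with abasic sites, plausibly because they make fewer incisions, cycle less and die. A successful rescue should therefore bring the stain up toward the wild-type level.

1. Set your reference range with naive and activated wild-type cells, and confirm comparable expression of the three proteins.
2. Mix each transduced population equally with congenically distinct wild-type cells carrying empty vector. Label with a division dye compatible with GFP, and transfer them together.
3. Harvest between days five and nine. Among GFP-positive cells in each spleen, calculate R = median γH2A.X of test cells / median γH2A.X of wild-type cells. Expect R below one for empty vector and closer to one with rescue.
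4. Calculate R again within matching division peaks and DNA-content gates. If the deficit disappears, cycling probably accounts for it. If it remains, weaker repair signaling becomes more likely.
5. Around days four to five, sort by genotype and division number, and quantify abasic sites with an aldehyde-reactive probe. Unrescued cells should differ most once they have divided more than twice.
6. Around day five, stain for annexin V and cleaved caspase-3.
7. Rank the constructs by lesion clearance, restored division and survival. Full-length and redox-dead Apex1 should rescue, while the endonuclease-dead form should resemble empty vector.

The expected staining pattern rests on a small amount of lymph node work, so it is likely but unproven in spleen, and other groups' findings are mixed. Check empty-vector knockouts against wild-type cells in your own spleens before giving R any weight.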